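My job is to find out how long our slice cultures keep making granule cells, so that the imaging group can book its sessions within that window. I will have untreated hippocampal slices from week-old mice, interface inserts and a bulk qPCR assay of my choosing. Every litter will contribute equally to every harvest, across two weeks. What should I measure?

Differences between litters are the obvious worry, but balanced harvests keep those from posing as a time trend.

What bothers me more is that I must infer an activity from the amount of a molecule, using a link established in intact tissue. Explanting could change how that molecule is regulated. It might then linger after the activity has faded, and the assay would give no sign of trouble.

My instinct would be NeuroD1, given its stage specificity in vivo. Yet in cultured slices its mRNA can look almost unchanged for 15 days, while granule cell production falls about 90% within the first week. Perhaps maturing neurons keep expressing it, though that remains a guess. I would be telling the imaging group to book sessions when hardly any cells are being born.

So NeuroD1 is out. I will measure DCX and Hes5, which roughly halve by day 3 and later settle at 20–30%. I need freshly cut tissue as my baseline, followed by days 1, 3, 7 and 15, with four to six slices per pool. Since those percentages aren't production rates, I will check the proposed window with BrdU/Prox1 counts before anyone books.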